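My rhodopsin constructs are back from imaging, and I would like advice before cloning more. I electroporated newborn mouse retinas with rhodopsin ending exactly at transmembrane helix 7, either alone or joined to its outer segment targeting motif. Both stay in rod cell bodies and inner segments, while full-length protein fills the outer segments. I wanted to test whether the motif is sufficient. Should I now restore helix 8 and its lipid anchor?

Try a single lysine first. Your cut removed the basic residue flanking helix 7, which probably helps anchor it. Escape from the endoplasmic reticulum may need both that lysine and the motif, and restoring the whole region would obscure this. Add the native lysine to each existing truncation, then compare outer segment fractions across all four. If only lysine plus motif improves delivery, the junction was probably masking the motif. Expect partial rescue, and include an untargeted membrane reference, since rods send such proteins outward by default. Until then, sufficiency remains unresolved.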